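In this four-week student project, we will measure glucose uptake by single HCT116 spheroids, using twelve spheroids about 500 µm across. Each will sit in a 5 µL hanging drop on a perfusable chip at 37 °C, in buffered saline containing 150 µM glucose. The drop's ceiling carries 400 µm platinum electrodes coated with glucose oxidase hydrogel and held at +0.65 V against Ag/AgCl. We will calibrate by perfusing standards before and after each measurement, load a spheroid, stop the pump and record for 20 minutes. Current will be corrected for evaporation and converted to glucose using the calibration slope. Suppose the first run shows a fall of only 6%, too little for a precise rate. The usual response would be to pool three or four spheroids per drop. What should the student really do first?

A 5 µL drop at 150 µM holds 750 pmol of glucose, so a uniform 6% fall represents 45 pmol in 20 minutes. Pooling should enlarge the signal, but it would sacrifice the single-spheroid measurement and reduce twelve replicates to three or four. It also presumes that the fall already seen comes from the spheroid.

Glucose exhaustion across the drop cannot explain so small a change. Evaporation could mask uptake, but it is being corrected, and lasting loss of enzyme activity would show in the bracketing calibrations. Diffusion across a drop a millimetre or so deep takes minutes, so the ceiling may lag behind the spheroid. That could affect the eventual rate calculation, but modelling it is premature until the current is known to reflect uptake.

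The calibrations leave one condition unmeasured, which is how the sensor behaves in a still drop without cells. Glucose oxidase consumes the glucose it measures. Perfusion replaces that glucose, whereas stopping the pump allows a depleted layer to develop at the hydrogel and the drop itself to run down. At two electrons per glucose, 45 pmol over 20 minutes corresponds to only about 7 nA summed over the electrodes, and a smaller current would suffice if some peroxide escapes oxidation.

Any peroxide that escapes has to go somewhere. During calibration the flow removes it, but in a still drop it can build up and return to the platinum, which responds to peroxide rather than to glucose itself. Just 10 pmol retained in 5 µL makes 2 µM, and it needs no enzymatic conversion to give current. The calibration slope would count that current as glucose, so a substantial fall could look small even with perfectly matching calibrations.

The sensor can therefore push the reading down by consuming glucose and up by accumulating peroxide. The stated facts do not settle the size of either effect, and even a flat trace without cells could mean that they cancel. Peroxide needs its own measurement, and pooling spheroids would not provide one.

The student should first put an electrode coated with enzyme-free hydrogel beside the sensor, also at +0.65 V, and repeat the 20 minute stopped-flow recording in 5 µL of 150 µM glucose, with one spheroid and with none. If the enzyme-free current stays small relative to the glucose signal and the empty drops read correctly, direct calibration stands and a longer recording comes next. If it rises substantially, uptake should be fitted from longer traces with a model that includes peroxide accumulation and the sensor's own glucose consumption.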